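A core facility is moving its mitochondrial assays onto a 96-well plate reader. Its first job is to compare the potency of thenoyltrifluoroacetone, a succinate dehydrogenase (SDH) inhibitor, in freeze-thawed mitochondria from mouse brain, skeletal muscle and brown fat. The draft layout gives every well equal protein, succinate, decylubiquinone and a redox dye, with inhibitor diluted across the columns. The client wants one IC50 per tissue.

Consider what sets each well's rate. This inhibitor binds at the quinone site, and simple competition gives v = Vmax[Q]/([Q] + Km(1 + [I]/Ki)). Halving the uninhibited rate requires IC50 = Ki(1 + [Q]/Km). Supplying quinone therefore inflates the answer, whatever instrument reads it.

It follows that the wells should contain only the membranes' own quinone. Read its turnover as succinate:cytochrome c reductase at 550 nm, using 10 mM succinate, cyanide, rotenone and no antimycin, and starting with 50 µM oxidized cytochrome c. Because IC50 also depends on the activity present, load tissues at matched uninhibited SDH activity. Equalize DMSO, subtract malonate blanks and fit vehicle-normalized rates to 1/(1 + ([I]/IC50)^h), with slope h.

The signal now passes through complex III, so give duplicate rows 20 mM glycerol-3-phosphate instead of succinate. They share native quinone and complex III but bypass SDH. A much higher IC50 there implicates SDH, whereas a similar one means both complexes may contribute.

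These IC50s are specific to the assay and are not binding constants. The size of the avoided bias is uncertain, so check how far 80 µM decylubiquinone lowers percent inhibition, supplementing vehicle wells too.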